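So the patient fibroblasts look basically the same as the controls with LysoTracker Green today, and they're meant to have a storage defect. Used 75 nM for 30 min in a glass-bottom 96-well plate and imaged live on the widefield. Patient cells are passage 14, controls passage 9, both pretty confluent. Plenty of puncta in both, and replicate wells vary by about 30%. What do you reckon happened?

My best bet is that the culture conditions are masking the difference. Confluence and increasing passage both expand fibroblast lysosomes, so crowded controls can look like storage cells. Puncta in both are normal, and 30% scatter could hide a modest change. Replate at matched passage, feed the day before, and image at 50 to 70% confluence.

Next comes the imaging. Your staining conditions are reasonable, but LysoTracker Green bleaches quickly and fades after washing. Stagger the staining, focus in brightfield, and use fixed, unsaturated exposures in phenol red-free medium. Add Hoechst and measure background-subtracted integrated intensity per cell across four to six inner wells per line. Check today's images for a decline with acquisition order, too.

Finally, this defect may barely change LysoTracker signal, which reflects acidic volume rather than stored material.

To tell these apart, include control wells treated overnight with about 2 µM U18666A. If those don't brighten, work on the assay. If they do and the patient cells still look normal, confirm the line's genotype and try LAMP1 staining or a substrate readout, such as filipin for cholesterol. A well given 100 nM bafilomycin A1 for an hour defines your background, and a second control donor is worth adding because healthy lines vary considerably.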